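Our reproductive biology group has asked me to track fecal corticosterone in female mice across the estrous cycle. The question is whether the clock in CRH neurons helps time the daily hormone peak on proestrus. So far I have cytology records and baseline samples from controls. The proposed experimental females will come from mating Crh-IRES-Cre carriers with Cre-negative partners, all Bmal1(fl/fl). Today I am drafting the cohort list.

These daughters would inherit one Cre copy at most, which can leave both paraventricular CRH neuron BMAL1 and corticosterone rhythms in place. I will instead mate Crh(Cre/+); Bmal1(fl/fl) parents together, genotype both Crh alleles, and study the Crh(Cre/Cre) daughters. To separate deletion from insertion effects, I will include Crh(Cre/Cre); Bmal1(+/+) females and require normal cycles and hormone profiles from them.

The limited evidence comes from males, and other labs' results are mixed. I will therefore co-stain CRH and BMAL1 in floxed females carrying each dosage before expanding the colony.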